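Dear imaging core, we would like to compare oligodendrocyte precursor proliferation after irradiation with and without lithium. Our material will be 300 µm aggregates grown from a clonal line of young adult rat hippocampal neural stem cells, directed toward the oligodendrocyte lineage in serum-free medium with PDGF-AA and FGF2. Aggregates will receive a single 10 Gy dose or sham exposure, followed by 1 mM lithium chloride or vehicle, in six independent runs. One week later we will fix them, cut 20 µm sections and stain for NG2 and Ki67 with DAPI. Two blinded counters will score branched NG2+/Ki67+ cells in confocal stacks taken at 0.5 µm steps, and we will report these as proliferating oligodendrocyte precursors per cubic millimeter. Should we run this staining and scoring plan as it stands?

Our main concern is whether a branched NG2+ cell really is an oligodendrocyte precursor. In irradiated brain we would hesitate, because pericytes and some activated macrophages or microglia also carry NG2 and can divide. These aggregates, however, come from a clonal neural line in serum-free medium, with no vessels, blood or myeloid founders, so markers to exclude those cells would buy us little. Could we be counting residual stem cells instead? Cultured neural progenitors can show some NG2, but we are directing them toward the oligodendrocyte lineage and requiring branched morphology as well. Together those give us a reasonable working definition of a precursor.

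Next we should ask whether we can assign a Ki67+ nucleus to the right cell in a crowded aggregate. A projection could mislead us, but 0.5 µm steps give many planes through each nucleus, letting us follow the NG2 outline around the soma. Two blinded counters will expose ambiguous calls, and cutting 20 µm sections largely removes the antibody penetration problem of an intact 300 µm aggregate.

Irradiation could also complicate Ki67, since recently arrested cells can retain it. We are fixing a week later, though, and cells that have durably left the cycle generally lose the protein well within that time. It remains a suitable marker of the cycling population at that point.

Finally, density reflects survival and packing as well as division. That would matter if we claimed a division rate per precursor, but we are reporting proliferating precursors per volume, which is what we count. The sham and vehicle groups show what each treatment does alone, and six independent runs provide real replication.

None of these concerns gives us a good reason to change the design, so we can be fairly confident in running the staining and scoring plan as it stands.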